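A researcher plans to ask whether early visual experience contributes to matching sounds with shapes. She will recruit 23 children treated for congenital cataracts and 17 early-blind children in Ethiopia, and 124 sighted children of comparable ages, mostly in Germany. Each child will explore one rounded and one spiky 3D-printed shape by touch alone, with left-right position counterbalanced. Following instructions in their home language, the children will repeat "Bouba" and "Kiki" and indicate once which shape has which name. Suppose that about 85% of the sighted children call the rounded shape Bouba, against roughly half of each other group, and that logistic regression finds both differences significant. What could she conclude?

Let's start with what we record: one choice per child, which depends on feeling the contours, hearing the words, understanding the request and linking sound to shape. Half is what we get if the link is absent, but also if children guess out of confusion.

Now suppose vision contributes nothing. Since country largely tracks group, could language or culture give us this pattern? They would have to take us from 85% to chance, essentially erasing the preference. Its strength varies, but it appears across many unrelated languages and writing systems, so a modest shift is much likelier than erasure. Misunderstanding would need to affect most Ethiopian children: even if a third guessed, we'd expect about 73%. With home-language instructions, repeated words and two very different objects, that much confusion seems unlikely. Any sighted children tested in Ethiopia give us a direct check, since the cultural explanation puts them near chance too.

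So she can reasonably conclude that the results support a contribution of early visual experience to matching sounds with felt shapes, with no sign that later sight had restored it by testing. The evidence is observational, and country may affect the gap's size. With groups of 23 and 17, we cannot say that the association is wholly absent or permanently lost.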